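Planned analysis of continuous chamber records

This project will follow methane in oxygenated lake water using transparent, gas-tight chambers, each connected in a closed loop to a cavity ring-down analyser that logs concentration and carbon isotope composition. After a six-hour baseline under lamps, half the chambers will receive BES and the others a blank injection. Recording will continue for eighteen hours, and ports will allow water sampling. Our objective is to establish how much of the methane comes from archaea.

The change in rate in blank chambers minus the change in dosed chambers will be interpreted as eM − S. M denotes archaeal production, e its fractional inhibition, and S any net production that BES elicits from other processes. S can be many times the baseline rate, even with methanogen activity undetectable. A trace that continues unbent after injection will therefore place no ceiling on M, however precise the analyser or effective the inhibitor.

The deciding evidence will be molecular. We will quantify mcrA and methanogen 16S rRNA genes and transcripts in opening and closing samples, particularly from blank chambers. Their absence, given sufficient sensitivity, will indicate a small role. Expression combined with slowing after BES will indicate participation without establishing its magnitude. Lacking such evidence, we will publish only the net response.

Rates will come from total dissolved and headspace methane in triplicate chambers, with oxygen logged throughout. Companion bottles sacrificed in triplicate during the day will check the records. We will use two-sided contrasts and piecewise fits wherever accumulation and consumption alternate.

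Both injections will also be tested in darkness and in sterile-filtered water, as exploratory checks on light dependence and abiotic formation. A further undosed set will receive about 500 µmol photons per square metre per second. Comparable acceleration under bright light and BES will suggest phototrophs, subject to the caveat that light inhibits methane oxidation.

Using recA as the reference, we will compare expression of phnJ for methylphosphonate cleavage, pmoA for oxidation, and DPOR and COR for pigment synthesis. Induction of the last two by BES will flag responses in other organisms.

Where oxidation is negligible, concentrations (C) and isotope values (δ) bounding each interval will give δsource = (Cend × δend − Cstart × δstart) / (Cend − Cstart). Depletion in carbon-13 will not identify archaea, because stimulated methane can share that signature.

Runs will be repeated across dates without a fixed adjustment. We will describe masking as inferred and the photosynthetic mechanism as tentative, and draw no conclusions about anoxic sediments.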